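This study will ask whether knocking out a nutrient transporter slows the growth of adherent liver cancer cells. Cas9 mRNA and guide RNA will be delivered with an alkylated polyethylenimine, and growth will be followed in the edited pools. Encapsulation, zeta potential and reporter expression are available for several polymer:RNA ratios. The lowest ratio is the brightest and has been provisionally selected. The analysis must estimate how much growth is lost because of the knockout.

We will measure particle size at each ratio, after the actual complexation time, before accepting a formulation. Low ratios can aggregate despite near-complete encapsulation and zeta potentials above +40 mV, increasing both expression and toxicity and so distorting growth estimates. Any micron-sized preparation will be remade at pH 5.4 with identical composition, alongside buffer-only and polymer-only controls. Reduced size with recovered viability will implicate aggregation, without proving it. We will choose a dispersed, well-tolerated ratio by editing efficiency, then compare growth against a control guide delivered identically.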